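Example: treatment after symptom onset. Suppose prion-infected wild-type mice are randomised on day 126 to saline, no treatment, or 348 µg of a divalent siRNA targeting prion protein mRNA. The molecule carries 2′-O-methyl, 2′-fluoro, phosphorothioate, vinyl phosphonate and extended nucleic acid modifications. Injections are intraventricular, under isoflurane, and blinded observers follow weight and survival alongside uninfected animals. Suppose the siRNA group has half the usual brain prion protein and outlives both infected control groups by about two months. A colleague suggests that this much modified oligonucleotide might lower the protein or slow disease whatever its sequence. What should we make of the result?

Let's follow the dose from the ventricle. Some drains away with cerebrospinal fluid, some stays in endosomes, and a little loads into Argonaute and cuts matching message. Less message means less normal prion protein, so less substrate for misfolding.

Where could chemistry alone enter? Phosphorothioate oligonucleotides can bind prion protein and inhibit prion accumulation in cultured cells, and saline doesn't control for that. But here one dose would have to halve the protein across the brain and restrain established disease for two months. As free oligonucleotide clears or is sequestered, that contact should fade, whereas loaded Argonaute keeps working. Inflammation from the dose is also an unlikely source of such a large benefit.

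Next we homogenise the brain. Could protein be hidden by bound oligonucleotide or left behind in aggregates? Detergent and dilution make twofold masking unlikely, and greater aggregation fits poorly with longer survival. Finally, blinding protects the endpoint, and the two control groups cover the injection procedure.

We should therefore read this as a real survival benefit, most likely from sequence-directed knockdown, since halving prion protein is known to slow disease. A chemistry-matched non-targeting siRNA and an mRNA measurement would formally establish specificity, but our colleague's mechanism is unlikely to explain effects this large.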